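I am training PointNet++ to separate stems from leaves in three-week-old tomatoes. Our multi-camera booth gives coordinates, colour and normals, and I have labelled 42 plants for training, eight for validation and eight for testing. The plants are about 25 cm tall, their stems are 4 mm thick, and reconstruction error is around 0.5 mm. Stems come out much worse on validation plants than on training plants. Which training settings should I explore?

A quick search limited to your reconstruction error or stem thickness could wrongly conclude that coordinate jitter is useless. The helpful range may be around 10-28 mm for your plants. That wipes out visible stems, yet can raise stem F1 by about 0.15. The likely, unproven reason is that the network stops memorising locations and uses colour and normals more.

First, rescale to unit height and calculate normals. Next, train with σ = 0, 0.02, 0.04, 0.08 and 0.12, drawing independent Gaussian noise for every coordinate whenever a training cloud loads. Switch off clipping, which would silently shrink the noise. Colours, normals, labels and evaluation clouds must stay as they were.

Average validation stem F1 across several seeds, since the class mean dilutes the effect. Extend the range until it levels off, pick a value on the plateau, and check that validation loss has stopped climbing.

Also try fresh subsampling and rotation about the vertical, although the gains may overlap. Support for these amounts is thin, so verify the final recipe on your eight test plants.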